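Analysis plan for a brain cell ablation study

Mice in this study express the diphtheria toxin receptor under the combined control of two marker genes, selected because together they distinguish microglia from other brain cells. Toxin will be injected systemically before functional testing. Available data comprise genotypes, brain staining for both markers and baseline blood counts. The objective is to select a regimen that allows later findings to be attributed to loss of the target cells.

The markers were selected within the brain, but the toxin will circulate through the whole body. Any peripheral cell expressing both may be killed, possibly more readily than cells behind the blood-brain barrier. With Tmem119 and Cx3cr1 as drivers, lung interstitial macrophages are lost at approximately one tenth of the dose that reduces microglia. Escalation followed by routine blood, spleen and gut checks would overlook them.

Tissue selection. Both genes will be screened across adult organs. Populations with current Cre protein and high activity of the receptor's promoter will take priority, because lineage reporters overstate susceptibility. Lung is mandatory for the Tmem119 and Cx3cr1 pairing.

Dosing. The starting series will be single intraperitoneal doses of 0, 50, about 150 and 500 ng per mouse. Littermates lacking the receptor will also receive toxin. Further dosing will be reserved for insufficient target loss.

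Sampling. Brain and peripheral organs will be harvested together on days 1, 3 and 7 and during functional testing. Lung macrophages can fall within hours and be replaced within a week, so a normal late count will not be accepted as evidence of sparing.

Cytometry. Abundant alveolar macrophages can hide a loss, so these F4/80-positive, CD11c-high cells will first be separated from other live CD45-positive lung cells. Low-side-scatter, CD11b-positive, F4/80-positive cells will then be classified as CD64-positive interstitial macrophages or CD64-negative monocytes, and subdivided by CD206 and Ly6C respectively. Neutrophils and eosinophils will indicate inflammation.

Decision rule. Absolute counts will be compared with time-matched controls at every dose. A regimen will be called selective only if it reduces microglia while sparing the screened populations at all harvests. Otherwise, the main study will add a low-dose group with confirmed peripheral depletion and preserved microglia throughout. A phenotype there will count against an exclusively microglial explanation, though the group cannot account for other high-dose effects.

Limits. The tenfold estimate rests on one cross and unequal sampling times. Titration will be repeated for any new driver, route or toxin lot.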